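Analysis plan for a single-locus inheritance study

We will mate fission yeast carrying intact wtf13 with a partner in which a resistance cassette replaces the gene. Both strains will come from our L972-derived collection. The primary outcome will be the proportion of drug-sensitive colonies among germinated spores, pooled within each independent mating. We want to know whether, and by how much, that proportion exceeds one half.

Spore ratios reflect every protective antidote in a cross, and nominally isogenic stocks can differ in these. The spontaneous antidote-only allele wtf18-2, when present in both parents, lowers wtf13 transmission from almost 90% to around 50%, so an unscreened cross could miss real drive.

Before mating, we will therefore amplify the target and its nearest antidote-only paralogs from each actual parent with unique flanking primers, Sanger-sequence them completely, and align them to the reference and driver. We will delete wtf18-2 from every carrier. Only crosses between parents lacking it will enter the primary estimate.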